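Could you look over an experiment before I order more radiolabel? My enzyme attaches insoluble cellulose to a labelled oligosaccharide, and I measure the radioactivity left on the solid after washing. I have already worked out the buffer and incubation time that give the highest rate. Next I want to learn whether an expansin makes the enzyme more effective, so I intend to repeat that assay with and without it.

Make that comparison at several pH values, because an expansin's benefit can vanish where the enzyme alone works fastest. For hetero-trans-β-glucanase with the expansin EXLX1, expect little stimulation at the optimum of 5.5, most near 4.5 and some at 6–6.8. Evidence beyond that pair is lacking, so locate your own responsive range. Include your optimum, the physiological pH and values on either side that retain measurable activity. At each, run expansin and matched buffer in triplicate, subtract inactivated-enzyme blanks, and report both the rate ratio and the rate difference.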